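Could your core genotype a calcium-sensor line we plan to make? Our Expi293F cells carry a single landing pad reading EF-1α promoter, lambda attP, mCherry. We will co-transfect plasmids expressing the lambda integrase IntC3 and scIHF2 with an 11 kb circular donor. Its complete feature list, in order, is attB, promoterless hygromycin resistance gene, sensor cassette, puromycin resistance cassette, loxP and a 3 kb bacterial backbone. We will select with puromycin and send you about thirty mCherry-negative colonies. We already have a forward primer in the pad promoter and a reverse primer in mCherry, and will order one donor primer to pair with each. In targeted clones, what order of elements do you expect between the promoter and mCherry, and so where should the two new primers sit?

Start with the two molecules that recombine. The pad has one attP, and the donor is a circle with one attB. A single crossover opens that circle within attB and inserts all 11 kb, leaving a hybrid att site at each end. Whatever follows attB lands beside the promoter, and whatever precedes it on the circle, here the backbone, lands beside mCherry.

Could anything then remove the backbone? The loxP site might suggest so, but excision needs a second loxP and Cre, and you supply neither. Lingering integrase could recombine the hybrid sites, but that would release the whole donor and restore mCherry expression, so you would not pick those cells.

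Now consider what else gets into your colonies. The puromycin cassette has its own promoter, so it also rescues random integrants, and a silenced pad would make them look mCherry-negative. That may cost you some clones, but they will simply lack both junction products. The helper plasmids may share backbone with the donor, yet they have no mCherry for the partner primer to bind, so they should not mislead us. Remember too that targeting only separates mCherry from its promoter, leaving your existing reverse primer site intact.

I therefore expect EF-1α promoter, hybrid att site, hygromycin resistance gene, sensor cassette, puromycin cassette, loxP, bacterial backbone, second hybrid att site, then mCherry. Put a reverse primer near the start of the hygromycin gene to pair with your promoter primer. Put a forward primer in the backbone, a few hundred bases before attB and pointing towards it, to pair with your mCherry primer. We can genotype your thirty colonies this way, calling those with both products targeted and running parental DNA as the negative control. I am confident of this order, since it follows directly from the geometry, though much less sure what fraction of your colonies will have it.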